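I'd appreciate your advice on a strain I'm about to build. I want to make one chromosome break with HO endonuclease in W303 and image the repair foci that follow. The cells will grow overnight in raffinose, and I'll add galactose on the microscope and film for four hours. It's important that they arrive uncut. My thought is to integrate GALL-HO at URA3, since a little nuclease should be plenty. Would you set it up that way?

Use full-length GAL1 instead, and verify that only one copy has integrated. GALL's induced output is about 50-fold lower, but its leak in raffinose is higher, so it would give you more nuclease during the very night when you need none. It also fluctuates within cells and declines after roughly ninety minutes of induction. GAL1 starts later but is steadier.

Keep the strain on glucose, and begin raffinose growth only when preparing for a movie. Don't be reassured by a glucose control or a dark destabilized reporter, as either can miss the leak. Any alternative promoter should be judged with a stable reporter in your own raffinose medium, after subtracting autofluorescence.

Even faint expression can cause occasional cuts, so count cells already cut or altered at the site after preculture, and again in an uninduced sample at four hours. If there are too many, try a shorter raffinose period, followed if necessary by a second control over HO activity. Should strong induction prove harmful, keep GAL1 and try a briefer pulse first.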